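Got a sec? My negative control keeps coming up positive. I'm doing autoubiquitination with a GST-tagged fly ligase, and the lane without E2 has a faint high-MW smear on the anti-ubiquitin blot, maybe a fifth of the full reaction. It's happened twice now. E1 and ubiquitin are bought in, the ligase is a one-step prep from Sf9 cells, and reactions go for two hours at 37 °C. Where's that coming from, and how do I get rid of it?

It's most likely coming from the Sf9 prep. Insect cells have a full ubiquitin system, so a one-step purification can give you both ligase that is already ubiquitinated and traces of host E2.

To tell which, run ligase alone, the no-E2 mix stopped at time zero, and the no-E2 mix incubated with and without ATP. Add an ATP-containing reaction with neither E2 nor ligase, and keep your full reaction for comparison.

- If the smear is there in ligase alone and doesn't grow, it's ubiquitin attached in the cells. Treat the ligase on the beads with about 1 µM USP2 catalytic domain for 30 to 60 minutes at room temperature, then wash thoroughly so it can't eat your new chains. Alternatively, use biotinylated or fluorescent ubiquitin and detect the label, which shows only new conjugates.
- If it grows with time and needs both ATP and ligase, you've probably co-purified an E2. Wash the beads with 0.5 to 1 M NaCl, then add size exclusion or ion exchange. Labeled ubiquitin won't fix this one.
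- If it appears without ligase, suspect E1 ubiquitinating itself or a contaminated stock. Drop E1 to 50 nM or less and try fresh aliquots.

I'd also shorten the reaction. Two hours at 37 °C can let the full reaction plateau while the background catches up, and it's warm for a fly protein. Try 0, 10, 30 and 60 minutes at 25 °C. Boil in fresh reducing sample buffer so ubiquitin thioesters don't add to the signal, and leave an empty lane beside the full reaction.

If the background survives cleanup, make the ligase or its catalytic domain in E. coli, which has no ubiquitin system. For the figure, include a catalytic mutant purified the same way to show the activity belongs to your protein. A faint residual smear is acceptable if it matches time zero and the E2-dependent signal clearly builds above it.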